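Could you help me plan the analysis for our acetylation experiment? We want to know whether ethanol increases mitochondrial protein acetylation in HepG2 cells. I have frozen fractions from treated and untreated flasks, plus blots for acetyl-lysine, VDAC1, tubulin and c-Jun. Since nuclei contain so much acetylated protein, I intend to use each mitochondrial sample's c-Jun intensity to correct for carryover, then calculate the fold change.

Drop that correction, because it could distort your fold change. HepG2 mitochondria contain their own c-Jun and Jun-D, and there is no established baseline that separates this signal from carryover.

First, rerun the fractions at matched protein loads and probe for the chromatin protein histone H3, requiring a strong nuclear signal. Next, retain mitochondrial samples with negligible H3 after a long exposure, enriched VDAC1 and faint tubulin, however dark their c-Jun bands. Remake clearly H3-positive samples with gentler homogenization. Finally, compare acetylation among the preparations that pass.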